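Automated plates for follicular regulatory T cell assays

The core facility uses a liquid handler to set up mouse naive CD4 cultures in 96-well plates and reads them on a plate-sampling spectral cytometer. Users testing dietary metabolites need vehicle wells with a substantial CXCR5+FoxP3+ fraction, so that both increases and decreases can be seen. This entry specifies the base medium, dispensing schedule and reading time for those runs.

1. Load flat-bottom plates coated with 2 µg/mL anti-CD3 and 2 µg/mL anti-CD28. Dispense 4×10⁴ cells in a final 200 µL of complete RPMI, keeping density uniform because it probably affects secreted IL-2.
2. Put TGF-β and both blocking antibodies in the seeding reservoir. Begin optimisation at 5 ng/mL TGF-β, 10 µg/mL anti-IFN-γ and 10 µg/mL anti-IL-4. TGF-β switches on both markers, but dispensing it a day late forfeits nearly all CXCR5.
3. Delete any default IL-2 feed, and do not substitute anti-IL-2. The former suppresses CXCR5, and the latter removes the endogenous support for FoxP3.
4. Program no IL-6/IL-21 addition for assay wells. Although it seems the natural way to raise CXCR5, it nearly eliminates FoxP3 in these cultures. Keep that treatment for Tregs sorted from immunised mice, which remain FoxP3+.
5. Read after 84 hours with no medium switch, staining FoxP3 intracellularly. Earlier readings miss cells that have yet to gain CXCR5.
6. Look for vehicle wells near or above 40% double-positive. This benchmark has a single-laboratory basis, so confirm it on the robot before testing compounds.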